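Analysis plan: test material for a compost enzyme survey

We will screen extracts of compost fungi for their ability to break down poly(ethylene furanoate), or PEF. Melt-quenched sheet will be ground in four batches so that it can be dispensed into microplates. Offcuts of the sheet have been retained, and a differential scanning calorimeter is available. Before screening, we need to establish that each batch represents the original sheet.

Acceptance will depend chiefly on ΔCp, the height of the glass-transition heat-capacity step, measured in triplicate calibrated first heatings. Crystallinity alone is insufficient because, in PET, grinding can make mobile amorphous material rigid and less degradable without crystallizing it. Using PEF reference values, we will calculate mobile fraction = ΔCp/ΔCp(fully amorphous) and rigid fraction = 1 − crystallinity − mobile fraction. All three fractions must match the offcuts within measurement uncertainty. Because PEF may respond differently, we will test whether hydrolysis follows the mobile fraction in chilled and unchilled grinds of equal particle size.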